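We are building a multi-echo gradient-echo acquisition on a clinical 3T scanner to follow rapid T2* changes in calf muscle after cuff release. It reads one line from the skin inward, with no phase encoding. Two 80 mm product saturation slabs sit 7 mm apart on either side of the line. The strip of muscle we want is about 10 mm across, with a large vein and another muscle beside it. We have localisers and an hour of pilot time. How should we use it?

Spend the hour finding out how wide your line really is. Thick slabs have gradual edges, so the vein and neighbouring muscle may contribute even though the console shows them covered. Your readout cannot separate them afterwards.

1. Turn phase encoding on, keep the experimental timing, and collect a reference without saturation.
2. Centre the slabs at ±(80 + G)/2 mm, where G is the signed gap. Begin at +8 mm and work downward.
3. At each setting, average about ten profiles across the line. Record full width at half maximum and centre signal relative to the reference. Calculate the fraction of signal outside both that width and your intended 7 mm.
4. Proceed to negative G, meaning overlap, only while the centre stays bright enough, because narrowing also saturates your target.
5. Keep the narrowest setting with adequate temporal SNR, and report its measured width.

Gaps from 7T brain work may not transfer to your system. If no setting works, you will need programmed thin, sharp inner bands backed by thick outer bands.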